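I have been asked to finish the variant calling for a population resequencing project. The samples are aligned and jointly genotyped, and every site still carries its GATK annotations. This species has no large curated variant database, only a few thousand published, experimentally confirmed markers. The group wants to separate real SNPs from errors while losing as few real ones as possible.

Losing few means running variant recalibration near 99.9% sensitivity, so my worst truth sites will dictate the cutoff. Even confirmed markers can be poorly called in these samples. Leaving them in would both mistrain the model and drag the threshold down among the artifacts.

My first job is to subset our calls to the markers and keep records meeting all of QD ≥ 2, FS ≤ 60, MQ ≥ 40 and SOR ≤ 3. That subset becomes both training and truth for the full raw callset. Evidence is sparse, so I'll check linkage disequilibrium decay against high-coverage samples.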